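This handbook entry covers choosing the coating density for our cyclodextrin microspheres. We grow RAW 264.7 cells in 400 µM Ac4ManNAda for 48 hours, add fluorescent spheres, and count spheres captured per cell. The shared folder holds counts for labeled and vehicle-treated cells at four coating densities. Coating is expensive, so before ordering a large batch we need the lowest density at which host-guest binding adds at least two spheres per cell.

Do not choose from labeled minus vehicle counts. Adamantane activates these macrophages without cyclodextrin, raising CD11b and bringing CD86 and F-actin to roughly lipopolysaccharide (LPS) levels. An inadequate coating could pass because the cells have become better at grabbing things generally.

1. Measure labeling and growth together, because labeling may take 48 hours to appear. Slower division can lower MTT by about a third, so repeat with equal cell numbers and a death stain before reducing the dose.

2. Without spheres, compare vehicle, Ac4ManNAda, amantadine and adamantanecarboxylic acid (up to 800 µM), and 2 mM ManNAc, which enters cells poorly. Include 400 µM Ac4ManNAc for acetylation and LPS (100 ng/mL, 24 hours) as a benchmark. Divide CD11b, CD86 and CD206 fluorescence by vehicle values. Even a partial response to free adamantanes, with none to the sugars, implicates the tag.

3. Measure phalloidin by flow cytometry and run a Griess assay. Expect more F-actin without nitric oxide, so neither call the cells M1 nor assume they are resting.

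4. At each density, offer one labeled batch uncoated spheres, coated spheres, and coated spheres preblocked with amantadine. Calculate recognition as coated minus uncoated capture. This step matters most, because activation is now equal on both sides. Blocking should remove much of the difference, though reversible binding may leave some.

5. Calculate activation as labeled minus vehicle-cell capture of uncoated spheres. Check whether amantadine pretreatment also raises capture with dose, which would support an effect of the tag.

6. Order the lowest density whose recognition value reaches two spheres per cell and falls with blocking.

These expectations rest on limited evidence from one cell line, and the mechanism is unknown. Acetylation and endotoxin have not been excluded, so keep the Ac4ManNAc control and test the stock. Surface staining may give different shifts from the permeabilized staining assumed here.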